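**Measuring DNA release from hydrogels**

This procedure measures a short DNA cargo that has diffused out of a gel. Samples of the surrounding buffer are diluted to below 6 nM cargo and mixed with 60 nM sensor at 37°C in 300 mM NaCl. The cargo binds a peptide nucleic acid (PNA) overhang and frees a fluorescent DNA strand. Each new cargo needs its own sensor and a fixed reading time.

1. Give the sensor a ten-base overhang. Displacement from PNA keeps getting faster beyond the six bases that suffice for all-DNA sensors.
2. Assume k is at best about 10⁵ M⁻¹s⁻¹. The familiar 10⁶ would have you reading long before the signal is complete.
3. Calculate the 90% time as 2.3/(kR), where R is sensor concentration. At 60 nM, allow six minutes to roughly twenty, since severalfold slower rates are plausible.
4. Follow pure cargo for at least an hour before fixing the reading time, because these estimates come from a narrow range of sequences.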